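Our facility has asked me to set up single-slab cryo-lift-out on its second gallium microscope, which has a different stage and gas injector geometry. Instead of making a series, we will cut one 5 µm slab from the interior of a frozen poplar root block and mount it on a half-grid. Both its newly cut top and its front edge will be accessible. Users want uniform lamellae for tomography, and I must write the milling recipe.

The mount changes my angles, but the polishing beam still enters an exposed top. However gently I mill, that surface will likely groove the front, spoiling its coating and producing thickness streaks.

My recipe therefore starts with a thin organometallic platinum cap, deposited with the top facing the injector. Next comes a 1 nA polish through the cap, and then the front coating. I will try 20 and 60 seconds respectively, adjusting until the cap outlasts polishing and the front layer outlasts thinning.

This has not worked equally well everywhere, so I will examine a practice lamella for platinum voids by cryo-TEM.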